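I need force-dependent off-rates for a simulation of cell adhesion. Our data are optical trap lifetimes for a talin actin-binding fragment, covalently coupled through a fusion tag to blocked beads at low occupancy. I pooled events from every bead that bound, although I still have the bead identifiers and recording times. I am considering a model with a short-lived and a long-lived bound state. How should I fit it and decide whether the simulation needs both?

Sort the events by bead before fitting, because a short-lived component could partly reflect the anchor. Blocked, covalently coupled beads can still produce one event and nothing further, probably when force removes adsorbed protein. The observed rate then sums unbinding and anchor loss.

Make a matched batch with your complete talin fusion but no coupling ligand. This artifact has only qualitative support, and that batch will show its extent in your hands. Assuming the fragment rebinds after loading, retain beads with two or more loaded events, raising that minimum if the control passes. Recordings much shorter than six mean waiting times will also lose real binders.

Recalculate the active fraction as repeaters over all beads tested, aiming for about 0.1, and report singletons separately. Expect this fraction to change more than the pooled lifetimes if repeaters supply dozens of events each.

Now fit one-state and two-state models by maximum likelihood, using only repeaters that always release in one step. Bootstrap by bead, and keep the second state only if it is still supported and appears across beads.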